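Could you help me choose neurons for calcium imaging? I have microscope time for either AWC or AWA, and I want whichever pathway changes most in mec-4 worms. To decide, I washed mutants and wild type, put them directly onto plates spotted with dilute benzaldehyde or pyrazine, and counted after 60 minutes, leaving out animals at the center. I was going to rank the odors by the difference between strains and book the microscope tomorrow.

That ranking could exaggerate a defect and miss an enhancement. Washing leaves mec-4 clumped for about 15 minutes while the gradient ages, and omitting central worms cannot restore their lost exposure. This bias hasn't been measured, so rerun before booking.

Give both strains 15 minutes on plain agar and confirm that they have scattered. Then add odorant and solvent, followed 5 minutes later by azide on both spots. At one fixed time beyond two hours, score only trapped worms as (odor − control) / (odor + control). Choose your neurons from those differences.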